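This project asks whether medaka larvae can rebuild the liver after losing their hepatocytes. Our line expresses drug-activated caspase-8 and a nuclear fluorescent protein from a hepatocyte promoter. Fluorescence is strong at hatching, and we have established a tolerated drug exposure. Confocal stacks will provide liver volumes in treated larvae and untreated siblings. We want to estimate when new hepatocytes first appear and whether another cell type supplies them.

The treatment age will be chosen from proliferation measurements. Strong fluorescence at hatching is insufficient, because a growing liver may contain immature cells that activate the transgene only after washout. Their expansion could mask regeneration from progenitors.

We will first label untreated larvae with EdU for 48 hours at successive ages and find where the labeled fraction of hepatocytes drops. Pilot ablations will start before and after that drop. This comparison is necessary because the timing rule comes from zebrafish acinar cells and may not transfer to medaka liver.

Samples will be taken 0, 2, 4, 6 and 8 days after washout, each following 48 hours of EdU. The remaining fraction will be treated volume divided by age-matched control volume. We will judge completeness at days 2–4, allowing for clearance, with nuclear counts and hepatocyte marker qPCR as confirmation.

A schedule will be accepted if hepatocytes are virtually gone and reporter-positive, EdU-positive cells remain nearly absent through day 4. If such cells are common, we will start later. Identifying the source of recovery will require permanent lineage tracing.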